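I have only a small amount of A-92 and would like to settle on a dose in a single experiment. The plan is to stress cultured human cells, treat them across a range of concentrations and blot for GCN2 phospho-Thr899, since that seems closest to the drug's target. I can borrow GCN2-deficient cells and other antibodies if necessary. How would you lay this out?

Thr899 can stay phosphorylated when GCN2's effect on eIF2α is already blocked. That happens at around 5 µM A-92 in UVC-treated U2OS cells, while around 20 µM pushes phospho-eIF2α up without stress. One suspicion is that a trickle of activity keeps the band going, and another is that early phosphate is simply slow to come off. Experience varies among labs, so find out whether your cells separate the two signals.

Run vehicle and five doubling doses from 1.25 µM, with and without stress, on your intended schedule. Borrow the deficient cells, and probe phospho-Ser51 eIF2α, Thr899 and both totals.

Normalize phospho-eIF2α to total eIF2α, then calculate (stressed with drug − resting vehicle) / (stressed vehicle − resting vehicle). You want roughly zero, or the level of the stressed deficient cells if other kinases contribute.

If both bands fade together, use either. If Thr899 hangs on, my first try would be the lowest dose that hits that target and leaves resting cells at baseline. Spend your compound there.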